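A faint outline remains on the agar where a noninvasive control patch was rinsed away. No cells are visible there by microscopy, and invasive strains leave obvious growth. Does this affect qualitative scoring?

No, score that control as noninvasive. A patch can leave a faint imprint on the agar surface, and invasion is scored by cells remaining in the agar after washing. Your microscopy shows none, while the invasive strains give a clear positive.

Keep the incubation time and rinse consistent, photograph plates before and after washing, and note in your scoring criteria that a cell-free outline counts as negative.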